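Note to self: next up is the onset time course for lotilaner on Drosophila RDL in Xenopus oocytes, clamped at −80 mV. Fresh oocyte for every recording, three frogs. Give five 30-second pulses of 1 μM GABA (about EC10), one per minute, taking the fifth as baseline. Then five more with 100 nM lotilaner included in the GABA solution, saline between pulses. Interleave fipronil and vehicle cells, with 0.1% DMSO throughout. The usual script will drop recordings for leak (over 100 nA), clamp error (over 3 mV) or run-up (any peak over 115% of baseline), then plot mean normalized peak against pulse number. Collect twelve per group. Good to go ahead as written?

Fresh oocytes prevent carryover of a poorly reversible drug, matched DMSO covers the solvent, and interleaved vehicle cells reveal drift. Five pulses give only 150 seconds of lotilaner application, so block may not plateau, but that still yields an onset curve for this pulse protocol.

What about the exclusions? Clamp error measures recording quality, and leak generally does too. The run-up rule is different because it acts on the quantity being plotted. It makes sense for a simple blocker, where the drug can only reduce current and any substantial rise must be instability. That is a reasonable expectation for fipronil acting in the pore.

Is it safe for lotilaner? Isoxazolines inhibit allosterically, and eventual inhibition does not guarantee that the earliest effect, with only some sites occupied, is also inhibitory. A compound that alters gating could initially enhance the response to low GABA. Near saturation there would be little room to see that, but at EC10 a rise from 10% to just 12% of maximum already exceeds the cutoff. I cannot say that lotilaner will do this, but early pulses at low agonist are where it would show.

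If it did, the script would discard the cells with the clearest enhancement. Collecting until twelve passed would then produce a tidy decline from a selected minority, misrepresenting the very onset being measured. The controls could look perfectly normal, and the final plot would give no warning.

Would relaxing the rule let ordinary run-up masquerade as a drug effect? The five initial pulses can identify unstable cells before treatment, and the vehicle group measures any later upward drift, provided that it is not trimmed away too.

Go ahead after one change to the script: apply the run-up criterion only to the five pre-drug pulses, requiring them to lie within 15% of the fifth, in every group. Keep later peaks however large they are, subject to the existing leak and clamp limits.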